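Dear Student,

How do you know that the smallest thing you detect is one thing? Fly physiologists take tiny spontaneous muscle signals to represent one packet of transmitter each. At hyperexcitable synapses these signals are inflated, probably because packets leave together, so dividing by them undercounts the packets released by a stimulus. The remedy is to lower calcium until evoked releases are mostly single. Any unrecognised bundle can corrupt a count in this way.

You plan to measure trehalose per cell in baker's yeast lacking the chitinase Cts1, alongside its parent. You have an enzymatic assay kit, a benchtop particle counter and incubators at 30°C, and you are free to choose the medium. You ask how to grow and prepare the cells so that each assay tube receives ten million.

Your counter's particle corresponds to the spontaneous signal, and your cell to the packet. Cts1 helps release daughters from their mothers, so expect attached groups. Each mutant tube would receive extra cells, and you might report a trehalose surplus that doesn't exist.

Like the physiologists, look for conditions that yield singles. Candida albicans lacking the corresponding chitinase, Cht3, clusters in YPD broth at 30°C and 37°C, yet shows no evident defect on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar) at 30°C. Whether your yeast behaves similarly needs testing. Grow both strains on that agar for 24 hours, restreak for 14 hours, and harvest straight into PBS. Count cell bodies in a few hundred particles of each. Use the counter if both are mostly singles and budding pairs, and otherwise set your doses by counting cell bodies under the microscope.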